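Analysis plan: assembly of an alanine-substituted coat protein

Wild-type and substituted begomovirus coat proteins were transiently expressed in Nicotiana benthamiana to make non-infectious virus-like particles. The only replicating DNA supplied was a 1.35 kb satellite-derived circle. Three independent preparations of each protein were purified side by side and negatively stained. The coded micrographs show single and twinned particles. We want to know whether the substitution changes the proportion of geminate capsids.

We will count twinned particles as geminate and compare their frequency between the two proteins.

That reading becomes unsafe when coat protein is expressed alongside genome-length DNA of about 2.7 kb. Two complete isometric shells can then sit together, probably tethered by one DNA molecule, even if the protein cannot build the geminate interface. Our circle is half that length and fits within one shell. The expected products are therefore singles and true geminates, and an interface defect should show directly as a loss of twins. No additional particle class is needed.

A scorer who does not know the sample codes will count twins (G) and singles (I) in randomly chosen fields, leaving out broken or overlapping particles. We will calculate G/(G + I) for each preparation and report the difference from wild type with a confidence interval, treating preparations as the replicates. A similar fraction will indicate that the substitution is tolerated. Singles alone, provided wild type makes twins, will point to a defect in geminate assembly.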